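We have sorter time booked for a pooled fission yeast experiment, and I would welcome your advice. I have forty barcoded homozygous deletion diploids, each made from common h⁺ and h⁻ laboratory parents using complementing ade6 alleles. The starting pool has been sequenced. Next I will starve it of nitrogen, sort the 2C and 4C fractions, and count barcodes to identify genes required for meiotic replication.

Postpone the sort and reconstruct the pool. Each of these diploids can contribute cells expressing a lone mating type to the 2C bin, and mated cells to the higher bins. Barcode counts cannot separate those contributions from a deletion's effect on replication.

Move every deletion into two prototrophic, nonswitching parents: mat1-P H1Δ17 linked to natMX and mat1-M H1Δ17 linked to hphMX. Mark the deletions with a third resistance. Cross each pair separately, select with nourseothricin plus hygromycin to require both alleles, and pool fresh colonies. Exclude aggregates when sorting.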